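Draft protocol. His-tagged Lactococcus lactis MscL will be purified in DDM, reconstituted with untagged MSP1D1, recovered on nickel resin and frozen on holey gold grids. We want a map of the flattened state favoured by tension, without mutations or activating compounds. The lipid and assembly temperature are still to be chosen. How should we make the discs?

Comments. The lipid must set the protein's shape from within a tiny enclosure. Molecules penned into a fixed area can pack unlike those in a continuous sheet, making bulk thickness an unreliable guide.

Inside MSP1D1, the obvious short lipid could thus cost you a session on closed channels. E. coli MscL remains closed in DMPC and DOPC discs but expands in thicker, high-melting DSPC assembled cold, perhaps because those discs are underfilled. Whether your homologue follows suit needs testing.

1. Prepare DSPC and a DOPC control, each in 20 mM cholate with 0.05% DDM.
2. Mix protein, scaffold and lipid near 1:1:80 for 40 minutes at room temperature.
3. Remove detergent with beads overnight at 4 °C, then recover on nickel.
4. Measure DEER distances using a functionally tolerant label on a moving helix.
5. Image DSPC if it repeatedly differs more from the simulated closed distribution than DOPC does.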